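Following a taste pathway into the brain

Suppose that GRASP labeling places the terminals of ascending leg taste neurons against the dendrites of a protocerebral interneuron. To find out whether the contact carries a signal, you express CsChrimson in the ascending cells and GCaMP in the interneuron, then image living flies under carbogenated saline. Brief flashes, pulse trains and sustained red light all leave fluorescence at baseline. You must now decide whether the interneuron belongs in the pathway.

A calcium trace from an intact brain reflects excitation and inhibition together, and inhibition can erase the whole visible response to a working input. Changing the light pattern leaves that inhibition in place, so reduce it before excluding the interneuron.

Bathe the brain for 15 minutes in 150 µM picrotoxin, which blocks GABA-A receptors and glutamate-gated chloride channels, plus 50 µM CGP54626, which blocks GABA-B receptors. With the drugs present, repeat the stimulation while imaging the dendrites at the contact, since axonal signals may stay ambiguous. Also try the mixture with 300 µM picrotoxin. These doses derive from a single connection and are starting values.

Even unconnected neurons become spontaneously active in this bath. Give identical drugs to flies lacking retinal or the CsChrimson driver, and accept only stimulus-locked signals that those controls lack.

Such a signal, reported beside the saline result, supports a functional pathway that was suppressed during recording. It neither proves a direct synapse nor locates the inhibition. A trace that stays flat leaves the question open.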